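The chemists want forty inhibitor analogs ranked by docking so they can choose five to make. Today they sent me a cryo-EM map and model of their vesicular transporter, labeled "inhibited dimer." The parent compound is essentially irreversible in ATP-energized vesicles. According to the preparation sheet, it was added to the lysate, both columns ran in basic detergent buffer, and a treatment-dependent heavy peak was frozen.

My ranking depends on this being the drug-bound conformation, and that sheet doesn't establish it. With compound supplied only to lysate, the site could be empty however tightly it binds in vesicles. I could be scoring forty molecules against a resting pocket of the wrong shape.

The heavy peak doesn't reassure me, since a recruited host complex could explain it. I'll request a gel and a host-wide mass spectrometry search before accepting "dimer."

First I'll delete the ligand, refine an empty resting-state model and inspect what density remains. Unless the compound is unmistakable, I'll ask for purified protein to be incubated with 100 µM parent, above the site concentration, for two hours on ice. That can work without energization, because the gradient may merely hasten binding.

Some transporters do keep their ligands, and other groups' experience is divided, so I want matched maps with and without that incubation. I'll dock into the structure with supported ligand density, confirm that I recover the parent's pose, and only then recommend five syntheses.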